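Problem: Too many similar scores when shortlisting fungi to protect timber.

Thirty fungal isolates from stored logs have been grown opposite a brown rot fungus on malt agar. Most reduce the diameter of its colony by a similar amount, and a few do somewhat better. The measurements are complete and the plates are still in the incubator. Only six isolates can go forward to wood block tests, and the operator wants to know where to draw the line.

Transfer the remaining decay fungus from every plate to fresh agar, and choose on its recovery as well as its colony size. Mycelium can die after it has spread, so an isolate with a middling score may be lethal while the top scorer merely pauses growth. Any cutoff based on diameter could discard most of the killers.

1. Extend the screen to at least two strains of the decay fungus, with three or more plates per pairing. An isolate that kills one strain may spare another.

2. Grow each strain alone, against itself and against a non-antagonistic isolate. Simply having a neighbor reduces growth, sometimes by nearly half when that neighbor is filamentous.

3. Before the controls touch the rim, calculate inhibition as 100 × (C − T)/C, where C is the diameter alone and T is the paired diameter. Watch for paling, which suggests lysis and can take ten days or so.

4. Cut an equal-sized plug from the same position in every decay colony, including controls and weakly inhibited ones. Avoid the antagonist, and place each plug on fresh medium.

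5. When control plugs have grown well, calculate vitality as 100 × treated regrowth/control regrowth, excluding the plug. Zero suggests death, and about 100 means suppression was reversible.

6. Compare replicates and check what grew. Flag plugs that yield the antagonist, because continued suppression can imitate death.

7. List both scores by strain. Favor isolates that stop or sharply reduce regrowth of at least one strain and inhibit the rest beyond your baselines. Fill spare places with other killers and the best reversible inhibitors. If everything recovers normally, rank on inhibition.

8. Verify identity and safety, including whether a candidate itself damages wood.

The evidence for this approach is narrow, and no weighting of the scores is validated. Put both types into the block tests to see which protects timber.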